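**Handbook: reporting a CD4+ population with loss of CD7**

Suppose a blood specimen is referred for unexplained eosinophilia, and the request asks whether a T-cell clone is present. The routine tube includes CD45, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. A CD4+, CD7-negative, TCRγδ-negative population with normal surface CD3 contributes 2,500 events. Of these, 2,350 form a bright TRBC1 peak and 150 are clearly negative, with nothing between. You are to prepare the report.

Each mature αβ T-cell uses one of two receptor β-chain constant regions, TRBC1 or TRBC2. A polyclonal population contains a mixture, whereas members of a clone share the same one. A strongly skewed TRBC1 percentage therefore indicates clonality.

That percentage becomes unreliable when staining for TRBC1 alone produces a dim subset, whose events cannot be counted as either positive or negative. Here every event is clearly one or the other, surface CD3 is normal, and the request concerns only clonality. The routine reading applies.

1. **Define the population by its phenotype.** Select CD3+, TCRγδ-negative lymphocytes, then the CD4+, CD7-negative subset. Keeping TRBC1 out of the gating prevents the gate from dictating the answer.

2. **Record the event count.** A subset needs at least 200 events for assessment, and the 2,500 available here are ample.

3. **Place the boundary in the gap between the peaks.** As the gap is empty, the exact position of the line will not alter the result.

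4. **Calculate the percentage positive.** Divide TRBC1-positive events by all events in the gate and multiply by 100. Here, 2,350 out of 2,500 gives 94%. Using all T-cells instead would dilute the suspect population with normal cells.

5. **Apply the usual limits.** Positivity below 15% or above 85% indicates clonality, so this population meets the criterion on the existing tube.

6. **State its size and phenotype.** Give its share of total lymphocytes, because clones also occur in people without T-cell malignancy, and the haematologist will weigh these details with the clinical findings.

7. **Issue the result.** Report a clonal CD4+, CD7-negative αβ T-cell population that is 94% TRBC1-positive.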